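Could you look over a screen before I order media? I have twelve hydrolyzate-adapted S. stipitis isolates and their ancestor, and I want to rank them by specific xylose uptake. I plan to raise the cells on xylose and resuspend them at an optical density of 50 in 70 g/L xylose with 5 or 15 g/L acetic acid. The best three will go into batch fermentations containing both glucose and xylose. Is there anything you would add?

Add a glucose-grown inoculum for all thirteen strains, keeping the medium otherwise identical. Your batches will force cells to move from glucose to xylose in acid. Adaptation may have improved that transition, and raising cells on xylose bypasses it, so the ranking could flip.

Collect both sets at the same stage while sugar remains, wash without sugar, and pitch immediately. Calculate uptake over one interval beginning at time zero, lag included. Compare isolates with the ancestor within each set. If the lists conflict, take your three from the glucose-grown one.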